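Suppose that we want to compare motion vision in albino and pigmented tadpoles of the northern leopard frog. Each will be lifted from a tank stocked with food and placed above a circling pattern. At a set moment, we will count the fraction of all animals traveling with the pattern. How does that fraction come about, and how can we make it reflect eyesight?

Start by withholding food for 24 hours, checking health and activity against just-fed siblings. A tadpole must swim to count, so the score equals the fraction swimming multiplied by the fraction of swimmers following. Halving the first factor halves the score with eyesight unchanged. In everyday work with stage 48 Xenopus laevis, satiated tadpoles often swim too little to score, and a day's fast works, but its value in leopard frogs is unproven. Record both factors separately, and if fasting safely yields more swimmers, fast albino and pigmented animals alike.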